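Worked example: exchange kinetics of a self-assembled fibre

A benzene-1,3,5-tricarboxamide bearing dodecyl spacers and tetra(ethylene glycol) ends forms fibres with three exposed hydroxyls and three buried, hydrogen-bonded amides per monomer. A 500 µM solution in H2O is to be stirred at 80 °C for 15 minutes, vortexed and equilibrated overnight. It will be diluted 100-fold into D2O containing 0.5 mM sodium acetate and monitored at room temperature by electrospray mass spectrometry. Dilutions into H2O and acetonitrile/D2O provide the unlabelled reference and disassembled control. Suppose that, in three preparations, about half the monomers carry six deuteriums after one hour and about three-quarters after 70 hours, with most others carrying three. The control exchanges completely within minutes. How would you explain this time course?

The exposed hydroxyls exchange almost immediately, giving the three-deuterium species. Reaching six requires the amides to meet water, through monomer release or local opening. The control exchanges within minutes, so the delay reflects assembly.

Could accumulating deuterium tighten the fibres and cause the slowdown? Deuteration changes hydrogen-bond energies only slightly, whereas a single rate giving half exchange in one hour would be essentially complete within seven. A quarter remaining at 70 hours requires slowing by tens of times, far beyond that effect.

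The fibres therefore contain populations with different dynamics. About half the monomers exchange within an hour, another quarter over three days, and the rest stay protected, consistent with loosely and tightly packed regions.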